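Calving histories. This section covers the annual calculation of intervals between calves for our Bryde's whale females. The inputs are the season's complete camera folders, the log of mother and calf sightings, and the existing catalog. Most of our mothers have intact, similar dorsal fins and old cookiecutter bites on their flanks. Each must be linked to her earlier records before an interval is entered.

1. Retain readable frames at any angle or distance, even without the fin. Sunken scars may show best obliquely, and an unrecognized mother can mean a missed calving and an overlong interval.
2. Grade flank images by focus plus contrast, because these govern legibility.
3. Add angle and fin visibility only to a separate fin grade, because that grade fails even flawless oblique images.
4. Have two examiners confirm multiple marks, one conspicuous, to avoid merging mothers.
5. Rematch a sample using broadside frames alone, since the oblique benefit remains unquantified.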